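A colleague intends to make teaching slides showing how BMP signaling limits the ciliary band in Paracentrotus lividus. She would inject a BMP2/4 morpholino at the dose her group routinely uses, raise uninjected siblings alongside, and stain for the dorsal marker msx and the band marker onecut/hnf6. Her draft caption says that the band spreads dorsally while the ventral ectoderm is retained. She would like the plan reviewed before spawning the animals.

The caption depends on the treatment leaving Nodal signaling intact. Nodal excludes the ciliary band from the ventral ectoderm, and BMP excludes it from the dorsal ectoderm. Removing BMP therefore widens the band on one side, whereas removing Nodal widens it on both.

Such a caption goes wrong when BMP is blocked with a high dose of smad6 mRNA. In P. lividus, that mRNA acts selectively below about 180 µg/ml, but above about 220 µg/ml it also suppresses Nodal targets and spreads onecut/hnf6 all around the ectoderm. Anyone using it has to confirm that the ventral Nodal target chordin survives, since msx vanishes in either case.

Her reagent is a BMP2/4 morpholino. It reduces production of the BMP ligand, introduces no Smad6, and spares the ventral side in this species. Her reading is correct, and the slides call for no added chordin stain or dose series.

She should inject at the routine dose and culture injected and uninjected embryos from the same fertilization under the same conditions. She should fix one portion of each at mesenchyme blastula or later for msx, and another at gastrula for onecut/hnf6. Both groups should then go through in situ hybridization in parallel, with equal development times for a given probe. Last, she should mount them so that students can see the dorsal and ventral sides in one view, pairing each injected slide with its control.

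Students should be told to look for dorsal msx and a narrow strip of onecut/hnf6 in the controls. In the injected embryos, they should look for loss of msx and for band staining that covers the dorsal ectoderm but stops at the ventral territory.

The plan is approved, and she should use the caption as drafted.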